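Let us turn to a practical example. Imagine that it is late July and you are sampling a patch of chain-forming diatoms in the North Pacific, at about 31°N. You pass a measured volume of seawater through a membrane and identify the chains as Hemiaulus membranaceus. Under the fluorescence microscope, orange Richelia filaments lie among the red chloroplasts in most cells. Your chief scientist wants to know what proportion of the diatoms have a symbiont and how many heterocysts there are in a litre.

Can you trust this preparation? Ask which host you have. Trouble arises in Hemiaulus hauckii from these waters, whose symbionts may shine only red and escape detection until living cells are squashed on glass. Your species is H. membranaceus, and its partners remain orange on a membrane, just as you are seeing. So you count in the ordinary way. Divide occupied cells by cells examined to get the proportion. Then count the heterocysts across the entire membrane and divide by the litres you filtered. Those are the two numbers to hand over.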